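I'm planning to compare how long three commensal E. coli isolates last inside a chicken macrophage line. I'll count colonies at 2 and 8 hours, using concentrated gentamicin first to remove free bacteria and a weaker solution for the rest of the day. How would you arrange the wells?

Make antibiotic-free wells your default. Use a dose that kills all three isolates in your medium within one to two hours, wash thoroughly, and continue without gentamicin, plating supernatants to follow regrowth.

For Burkholderia in mouse macrophages, leaving on kanamycin that barely kills in medium makes the more sensitive of two similarly growing species look the worse survivor. That bias isn't established for your system, so if you need the weaker solution, run each isolate with and without it after the kill. Retain it only when survival and the differences between isolates both hold steady.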